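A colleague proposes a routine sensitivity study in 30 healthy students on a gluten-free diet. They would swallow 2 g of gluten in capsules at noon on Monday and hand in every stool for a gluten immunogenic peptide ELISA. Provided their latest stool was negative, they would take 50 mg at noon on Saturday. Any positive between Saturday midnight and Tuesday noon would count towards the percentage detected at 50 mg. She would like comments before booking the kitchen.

The Saturday dose needs to move. A negative stool does not show that Monday's gluten has cleared, because excretion after 2 g often stops and starts. Most people fade within a few days, but a minority are positive about a week on, occasionally after several blank days. That is just when this plan would be scoring the small dose. Raising the cutoff would not help, since late positives reach the levels that a fresh 50 mg gives.

To see the difficulty, put both provisional excretion windows on the calendar. For 2 g, half a day to eight days runs until noon on the second Tuesday. For 50 mg, half a day to three days ends at the same moment. Every student positive in the scoring period would therefore have to be recorded as "indeterminate, possible carryover". Counting them as detected would give her intended figure, and counting them as undetected would give zero. Both would need reporting, and the pair would tell her little.

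If she must keep the order, she could begin with a fourteen-day interval. Since no interval is known to be enough, some students should go without the second dose and have all stools tested through its scheduled window, with a new aliquot to confirm each positive. Positives there would call for a diet review and a longer wait, while a small group with none could simply have missed an occasional rebound.

Under either order, the kitchen should provide all meals, with urine tests alongside to help spot lapses. The laboratory should homogenise whole stools and run two or more aliquots, though some on-and-off results will remain. Each positive should be timed from every dose before it, and any dose supported only by overlapping positives should be marked indeterminate and counted both ways.

I recommend booking the kitchen for a verified gluten-free run-in, followed by the 50 mg dose and its full collection period, with the 2 g dose last.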